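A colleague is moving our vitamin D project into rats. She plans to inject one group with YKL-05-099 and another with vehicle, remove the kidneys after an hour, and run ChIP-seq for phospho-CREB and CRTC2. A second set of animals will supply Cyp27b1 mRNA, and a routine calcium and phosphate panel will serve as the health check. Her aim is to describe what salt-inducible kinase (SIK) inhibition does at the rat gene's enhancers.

Most people would begin as she does, comparing drug with vehicle and assigning the difference to SIKs. However, in young C57BL/6 mice, one dose of YKL-05-099 raises parathyroid hormone (PTH) within about an hour. PTH activates protein kinase A, which both phosphorylates CREB and inhibits SIKs, so the hormone is the likely source of the severalfold phospho-CREB gain at these enhancers. The unrelated inhibitor SK-124 recruits CRTC2 with neither increase. Findings vary among labs, and rats may respond differently, so she should check as follows.

1. Lead with SK-124, alongside YKL-05-099, injected PTH and a matched vehicle for each. The mouse intraperitoneal doses, which need confirming for rats, are 40 mg/kg SK-124 in 15% hydroxypropyl-β-cyclodextrin and 30 mg/kg YKL-05-099 in PBS with 25 mM HCl.
2. Above all, measure serum PTH at 0.5, 1 and 3 hours and at harvest, bleeding vehicle animals on the same schedule. Her calcium and phosphate panel can look normal while PTH climbs. Add FGF23, which suppresses Cyp27b1 and rises with both drugs in mice.
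3. Act on those curves. Flat PTH makes this confound unlikely. A rise with vehicle means changing the vehicle or handling, and a rise with drug alone means blocking the hormone or switching inhibitors.
4. Start from the mouse harvest times. Take chromatin 30 minutes after PTH, since its phospho-CREB response is over by an hour. After the inhibitors, take chromatin at one hour and mRNA at three.
5. Use CRTC2 to track SIK inhibition and phospho-CREB to track upstream signaling. Divide treated by vehicle normalized read density, and look at raw counts, because low baselines exaggerate ratios.
6. Read changes common to both inhibitors as probably on-target, though perhaps indirect. Those common only to PTH and a PTH-raising drug are probably hormonal, but proof requires blocking PTH or its receptor.

She should run the expanded design and attribute to SIK inhibition only what also occurs without extra PTH.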